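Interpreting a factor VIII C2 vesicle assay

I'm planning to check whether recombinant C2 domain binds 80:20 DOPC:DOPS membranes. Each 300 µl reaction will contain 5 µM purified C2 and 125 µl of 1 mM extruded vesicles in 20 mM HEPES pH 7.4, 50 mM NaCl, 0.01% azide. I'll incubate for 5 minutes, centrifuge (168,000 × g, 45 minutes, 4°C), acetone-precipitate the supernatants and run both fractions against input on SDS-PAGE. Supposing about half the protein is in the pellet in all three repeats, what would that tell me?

Each reaction starts with roughly 28 µg of C2 and 0.42 mM lipid. Binding half the protein would leave about 80 outer-leaflet lipids per bound molecule, which is physically reasonable, and the low salt favours attraction to PS.

During incubation, C2 could instead aggregate through its exposed hydrophobic loops and pellet independently. However, half of a small, normally soluble domain would have to become insoluble at only 0.1 mg/ml and neutral pH. That is unlikely for a well-folded preparation, although repeats would not expose a bad batch.

During the spin, some free monomer also reaches the bottom, roughly a tenth in such a short liquid column, and residual supernatant adds a little. Neither approaches half. Conversely, these barely dense vesicles may pellet incompletely, leaving bound protein behind. Acetone precipitation can then lose supernatant protein, inflating the apparent pellet share, but comparison with input reveals this.

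A pellet containing half the input would therefore most likely mean that C2 binds these membranes at 50 mM NaCl. A parallel vesicle-free tube would confirm this and supply the background to subtract. The result would not establish an affinity, PS specificity (which needs DOPC-only vesicles) or binding at physiological salt.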